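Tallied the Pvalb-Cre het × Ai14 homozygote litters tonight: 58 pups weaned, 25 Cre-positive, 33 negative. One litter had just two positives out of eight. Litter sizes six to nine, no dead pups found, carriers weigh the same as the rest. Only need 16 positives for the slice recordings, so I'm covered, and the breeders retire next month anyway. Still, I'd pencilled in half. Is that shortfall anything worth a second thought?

No, that is ordinary sampling variation, and half was the right number to pencil in. With 58 pups you expect 29 positives, with a standard deviation of about 3.8, so 25 is only about one standard deviation low. A split at least that uneven, in either direction, turns up roughly 36% of the time.

The litter with two out of eight is unremarkable too. Any litter of eight has about a 14% chance of containing two or fewer positives, so across this many litters you would more likely than not see one like it. Normal litter sizes, no dead pups found and matching weights give you no reason to suspect that carriers are being lost, and there is no call to regenotype or set up extra matings.

You have the 16 you need plus nine spare, so go ahead with the recordings and retire the breeders on schedule. When you allocate the mice, spread them across litters and sexes, and keep a few spares within your recording age window to cover days when the slices are poor.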